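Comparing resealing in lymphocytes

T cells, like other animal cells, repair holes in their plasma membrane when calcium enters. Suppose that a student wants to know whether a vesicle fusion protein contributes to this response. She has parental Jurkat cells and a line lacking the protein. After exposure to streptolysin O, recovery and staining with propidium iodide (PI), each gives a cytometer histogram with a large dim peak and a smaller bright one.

A dim cell is not necessarily a sealed cell. Incomplete repair can admit a trace of PI, probably through a few remaining pores, which nudges the dim peak upward or creates a shoulder. A boundary drawn in the valley places these cells among the successes.

The boundary therefore belongs just above cells that received no toxin. Take the 99th percentile of their live peak, inspect it for each line, and use it throughout the titration. If P and P₀ are the percentages above it with and without toxin, the corrected percentage incompletely resealed is 100 × (P − P₀)/(100 − P₀).

Timing and dose also matter, because a slow line may finish repairing mild damage in five minutes. Allow only one to two minutes at 37 °C with calcium, and stop on ice before adding dye. Test several doses, initially 50–300 ng/ml, and confirm that both lines are equally permeabilized without calcium.

Support for this procedure comes from fibroblasts and is not consistent between laboratories. Test it in lymphocytes by superimposing the histograms and scoring them with both boundaries.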